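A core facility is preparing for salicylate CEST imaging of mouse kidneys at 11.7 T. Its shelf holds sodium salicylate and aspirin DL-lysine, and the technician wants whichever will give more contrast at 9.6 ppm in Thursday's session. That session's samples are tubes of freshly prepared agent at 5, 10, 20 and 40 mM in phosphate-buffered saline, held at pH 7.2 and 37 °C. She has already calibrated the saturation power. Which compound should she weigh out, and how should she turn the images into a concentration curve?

The choice follows from how the signal arises. Salicylate has a phenolic proton that resonates 9.6 ppm from water. Saturating that proton and letting it exchange lowers the water signal. For small effects at fixed pH, temperature and saturation, contrast is therefore approximately k × C, where C is the local salicylate concentration and k is a constant.

Aspirin lacks this proton until it is deacetylated. For either compound, we can write C = D × f, where D is the concentration of agent that has reached the voxel and f is the fraction present as salicylate.

In a mouse, esterases bring aspirin's f close to one within minutes, while D can differ between compounds. Aspirin DL-lysine can then give more kidney contrast than sodium salicylate, apparently through better delivery, so choosing an injectable agent requires a comparison in animals.

Thursday's samples, however, are fresh solutions in plain buffer. The pipette fixes D, and there are no esterases. Aspirin hydrolyzes only slowly, leaving f small, whereas sodium salicylate has f = 1. The usual choice, sodium salicylate, is correct.

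1. Prepare the four concentrations and a buffer blank, confirming that pH and temperature match.
2. Shim and collect a B0 map to verify the offset in each tube.
3. Acquire an unsaturated reference, M0.
4. Acquire the saturated signal, Mz, at ±9.6 ppm, using 6 µT for 3 seconds and a 10-second repetition time.
5. Calculate the fractional water loss, ST = 1 − Mz(+9.6 ppm)/M0.
6. Subtract the blank's ST to remove background saturation.
7. Plot the difference against concentration, and fit k over the linear range.

The resulting curve describes salicylate in this buffer at these settings, which is what the session requires.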